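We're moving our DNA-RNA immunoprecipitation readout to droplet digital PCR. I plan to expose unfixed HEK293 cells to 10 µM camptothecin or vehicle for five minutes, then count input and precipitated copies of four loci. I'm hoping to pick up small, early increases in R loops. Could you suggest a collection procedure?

A rushed harvest could give you precise counts that wrongly say nothing changed. At selected loci, immediate lysis after this pulse misses transient hybrid gains and understates stable ones, and droplets can only count what the immunoprecipitation delivers.

Remove the drug, rinse with PBS and incubate in drug-free medium for 15 minutes at 37°C. Then lyse in 0.5% SDS with 62.5 µg/ml proteinase K. Hybrids might grow meanwhile, so the counts may misrepresent the five-minute gain. Give vehicle dishes the same interval, and state it beside your results.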